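How could a weaker stimulus produce an undiminished response? Give macrophages equal numbers of normal and mutant bacteria, and they may release equal amounts of cytokine. The deleted protein looks irrelevant. But the cells can ingest more of the mutant, which probably hides a weaker effect per bacterium. The readout reflects how much is present as well as what it is like, and we are tempted to interpret only the latter.

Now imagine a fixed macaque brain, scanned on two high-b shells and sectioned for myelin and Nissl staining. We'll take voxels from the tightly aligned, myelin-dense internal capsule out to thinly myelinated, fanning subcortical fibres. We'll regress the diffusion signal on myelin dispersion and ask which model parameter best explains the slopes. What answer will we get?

Once again, amount changes along with character. Fibre arrangement is our potency per bacterium, and myelin density is our bacterial load. As we move toward dispersed voxels, we also move toward less myelin.

Now you need a fact about diffusion. Spreading axons out and removing them both reduce anisotropy. What tells them apart is the signal averaged over directions, the spherical mean, which spreading leaves alone. So even a slight shift inherited from density can give you near certainty for extra-axonal space replacing axons.

Expect density to win until you put it in the regression. Enter density and dispersion from both stains together, centred, with an intercept, and score the adjusted myelin dispersion slopes. You should see the mean terms flatten in both shells and orientation dispersion take first place.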